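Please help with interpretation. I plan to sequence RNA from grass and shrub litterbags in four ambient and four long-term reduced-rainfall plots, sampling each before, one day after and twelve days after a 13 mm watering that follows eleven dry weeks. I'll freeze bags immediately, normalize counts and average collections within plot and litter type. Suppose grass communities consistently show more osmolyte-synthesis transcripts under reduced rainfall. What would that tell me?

Litter RNA sequencing pools transcripts from all the active organisms, and normalized counts give each function's share of that pool. The share can rise because the same microbes express a pathway more strongly or because microbes that express it become more prominent. Either is a real community response.

Watering could blur the comparison, since rewetted cells release or consume osmolytes and change transcription quickly. However, both treatments receive the same pulse and sampling schedule, and immediate freezing preserves each state. Averaging within plots also correctly leaves four replicates per treatment.

A consistent increase would therefore tell you that long-term rainfall reduction shifts grass-litter communities towards greater relative transcriptional investment in osmolyte synthesis, such as the trehalose, ectoine or glycine betaine pathways, as expected for coping with water stress. If it appears at all three collections, the difference persists through rewetting and drying. It would not by itself establish larger osmolyte pools or a cost to growth. To call the response specific to grass, test the rainfall-by-litter interaction.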